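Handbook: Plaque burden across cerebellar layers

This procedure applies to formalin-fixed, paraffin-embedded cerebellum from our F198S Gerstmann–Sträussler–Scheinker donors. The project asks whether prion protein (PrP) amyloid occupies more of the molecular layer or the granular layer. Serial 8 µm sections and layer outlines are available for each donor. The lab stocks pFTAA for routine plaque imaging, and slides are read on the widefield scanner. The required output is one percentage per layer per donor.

Use thioflavin S as the default for these blocks. Both pFTAA and HS-84 can fail to label F198S cores while making a collar of probable Aβ fluoresce. A routine pFTAA threshold may thus omit nearly all the PrP amyloid, even though the slide looks well stained. Tissue lacking tau and independent Aβ plaques is still at risk.

1. Assign four successive sections to thioflavin S, pFTAA, a mid-region PrP antibody and an Aβ antibody. Antibodies against the PrP termini miss the cores. Do not apply formic acid retrieval to dye sections, because it can disrupt amyloid.

2. Add a known pFTAA-positive slide to the batch. Without it, dark cores could simply reflect a bad run.

3. Mark cores from the thioflavin and PrP images before opening the pFTAA scan, so the dye under test does not choose its own targets. Record core and collar staining separately. Examine Aβ in every donor, including around Aβ-negative cores.

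4. Permit pFTAA measurements only if it labels the marked cores. Expect dark centres with bright surrounds, and investigate the surrounds by Aβ double labelling. A pFTAA-negative centre can still be amyloid.

5. Check each thioflavin mask against both immunostains and erase Aβ collars, since thioflavin can fuse them with the core. Cores are roughly 30 µm wide and whole plaques roughly 175 µm, so outlining entire plaques can inflate measured area around twentyfold.

6. For each layer, calculate 100 × confirmed core area / sampled area of that layer. List total PrP immunoreactivity separately, because antibodies also detect diffuse material that is not amyloid.

These precautions rest on limited qualitative evidence, and the collar's identity is inferred from similar staining patterns. Some plaques or donors may have no collars. Repeat steps 1 to 4 whenever the variant, region, dye or tissue preparation changes.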